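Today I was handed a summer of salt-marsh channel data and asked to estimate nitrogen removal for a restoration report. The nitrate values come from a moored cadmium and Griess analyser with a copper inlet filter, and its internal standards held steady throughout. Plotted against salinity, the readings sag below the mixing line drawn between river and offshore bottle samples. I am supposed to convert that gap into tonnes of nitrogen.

Before crediting the marsh, I must rule out the filter. Leached copper, probably as Cu(I) stabilised by thiols and chloride, can destroy the dye's diazonium precursor and erase anywhere from a fifth to most of the signal. That would resemble removal, and internal standards bypass the inlet.

I will run replicates of fresh channel water, spanning the salinities, through this inlet and an all-plastic one with normal standing times. If 100 × (copper/plastic − 1) is negative beyond scatter, the budget needs bottle data or a copper-free redeployment. One multiplier cannot repair a salinity-dependent loss.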